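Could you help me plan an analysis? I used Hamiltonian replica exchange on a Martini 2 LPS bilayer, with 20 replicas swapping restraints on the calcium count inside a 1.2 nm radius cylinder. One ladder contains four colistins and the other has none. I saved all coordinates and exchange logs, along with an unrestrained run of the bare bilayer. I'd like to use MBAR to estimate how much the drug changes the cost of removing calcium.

Hold off on MBAR until you know which states are fluid. Stripping calcium from Martini 2 LPS can immobilise the headgroups and their water, and colistin needs less stripping to do so. That could invert your answer. Swapping restraints does not guarantee that a patch thaws.

Start by reconstructing continuous trajectories, because jumps between configurations would masquerade as motion. For every rung, choose equal-length stretches that stay near its calcium count. Average the lateral densities of calcium, LPS core and headgroup water separately over each stretch. Also calculate √⟨|x − ⟨x⟩|²⟩ for each lipid A phosphate's position x, and plot the mean against calcium count.

Treat your unrestrained run identically as the reference. Flag rungs where fluctuations fall and the water resolves into distinct dots.

Now run MBAR, cautiously interpreting only the range unflagged in both ladders. Should that range be empty, or extra stiffness coincide with the flags, you cannot disentangle displacement from freezing. Evidence that this is an artifact is limited, so check the sign atomistically with and without colistin.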